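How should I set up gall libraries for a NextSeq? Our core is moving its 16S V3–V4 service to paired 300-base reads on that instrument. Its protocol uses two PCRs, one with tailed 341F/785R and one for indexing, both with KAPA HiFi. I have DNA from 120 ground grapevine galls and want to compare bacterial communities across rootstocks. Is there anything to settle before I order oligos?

Most people would keep the core's primers and buy more depth. Unfortunately, those primers amplify both plant organelles, so nearly all the extra reads would be grapevine.

Align them against the host's organelle small-subunit genes. End the first-round reverse primer on a base conserved in bacteria but different in chloroplast. That single mismatch can almost eliminate chloroplast without blockers.

Crucially, order it with a phosphorothioate bond between the last two bases. KAPA HiFi proofreads, so expect it to remove an unprotected mismatch and amplify chloroplast again. The alternative is non-proofreading Taq in that first PCR. Labs report mixed outcomes, including an unexplained exception in galls, but I would protect the primer from the outset.

Check database coverage with no mismatches allowed in the last five bases, because you may lose Cyanobacteria and parts of other phyla. Then sequence a few extracts with both primer versions through the complete workflow. Only if chloroplast nearly vanishes should you provisionally budget for 30–90% bacterial reads, with mitochondria supplying most of the rest.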